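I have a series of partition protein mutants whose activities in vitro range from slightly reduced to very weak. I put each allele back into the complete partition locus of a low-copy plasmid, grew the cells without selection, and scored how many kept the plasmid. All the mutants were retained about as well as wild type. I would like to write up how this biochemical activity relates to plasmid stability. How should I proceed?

Hold off on calling the activity dispensable. Partition genes expressed beside their centromere (cis) can hide large defects, even with a constitutive promoter. Supplying them from another plasmid (trans) can turn a few-fold effect into one of hundreds-fold.

1. Build a test plasmid carrying the centromere but no partition genes or killing system.
2. Put the whole operon, with each allele, on a compatible low-copy vector.
3. Run wild type and empty vector first, adjusting expression until wild type fully stabilizes the test plasmid.
4. Select only for the supply vector and sample early. Calculate loss as L = 1 − (Fₙ/F₀)^(1/n), where F is the fraction retaining the test plasmid and n counts generations.
5. Report L(mutant)/L(wild type) for both layouts, alongside the partition-free rate.

Before blaming the measured activity, confirm similar protein levels and copy numbers, and intact DNA binding, partner binding and self-association. Your existing data show what the natural system tolerates, while the new data rank alleles under sensitized conditions. Evidence for this amplification is limited to mini-F, so let the two layouts show whether it holds for you.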